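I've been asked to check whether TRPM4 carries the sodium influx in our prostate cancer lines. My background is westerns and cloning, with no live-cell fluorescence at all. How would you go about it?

I'd compare calcium-triggered sodium influx with and without TRPM4 knockdown, using a plate reader with injectors.

1. Confirm expression by western, then knock down with two independent siRNAs for 48 to 72 hours, alongside a non-targeting control.
2. In black, clear-bottomed 96-well plates, load 5 µM ING-2 AM sodium dye with 0.02% Pluronic for an hour, then wash gently.
3. Record a baseline at roughly 515 nm excitation and 545 nm emission, add 1 µM ionomycin, and follow for ten minutes. Divide by each well's baseline.
4. Include vehicle, sodium-free NMDG buffer and a 5 µM gramicidin positive control. Get these working first.
5. Check with Fluo-4 that knockdown hasn't reduced the calcium trigger.

A smaller sodium rise, rescued by siRNA-resistant TRPM4, is good evidence, while patch clamp gives direct confirmation. The inhibitor CBA offers a quick cross-check. Test any blocker alone too, and rely on knockdown if it shifts the baseline, which can mask or mimic inhibition. If you switch to the dye SBFI, avoid the TRPM4 blocker 9-phenanthrol, as their spectra overlap.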